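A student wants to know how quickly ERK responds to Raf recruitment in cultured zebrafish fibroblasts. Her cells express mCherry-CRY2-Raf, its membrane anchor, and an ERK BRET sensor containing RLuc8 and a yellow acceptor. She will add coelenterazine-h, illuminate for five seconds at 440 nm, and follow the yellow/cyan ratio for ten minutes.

**Why might her ratio rise even if ERK does nothing?**

Light near 440 nm can suppress RLuc8/coelenterazine-h emission for up to about two minutes. Fractional losses of c in cyan and y in yellow multiply the ratio by (1 − y)/(1 − c). Because cyan suffers more, the ratio climbs just when she expects signaling.

**How should she stimulate instead?**

She should start with one 100 ms pulse at 490 nm and about 55 µW/cm², filtered to exclude light near 440 nm. CRY2 still responds this far from its absorption peak, while the reporter is spared. She should focus using mCherry, then find the lowest dose that reliably sends it to the membrane.

**What would make the measured onset believable?**

Cells carrying the sensor without CRY2 should hold a flat ratio after the same pulse, with substrate present. Unlit cells cannot test this, and inspecting cyan is insufficient because real energy transfer also lowers it. Support for these settings comes from HeLa cells, so she needs this check in her fish cells.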